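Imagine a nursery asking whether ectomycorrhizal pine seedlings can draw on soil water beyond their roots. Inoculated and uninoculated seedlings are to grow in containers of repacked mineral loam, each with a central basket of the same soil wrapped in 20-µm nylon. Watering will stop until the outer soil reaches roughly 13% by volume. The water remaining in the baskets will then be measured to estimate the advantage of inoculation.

These readings arise as roots dry the outer soil and water follows the potential gradient out of the basket. For a flux q through soil and mesh in series, the potential difference is approximately

Δψ = q × (R_soil + R_mesh),

where each R is a hydraulic resistance. Treating controls as ordinary soil assumes that R_mesh is negligible. That holds in quartz sand at 11–12% water, but in drying loam the mesh adds substantial resistance, probably because the soil pulls away from it. Extra depletion with fungi may thus only recover flow that the basket blocked. At equal q, the difference in Δψ with and without mesh isolates the mesh term, which gives the method.

1. Pack replicate fungus-free cores of the nursery loam, with and without mesh at mid-height. Set tensiometers 1.25 cm above and below that level.
2. Dry them at similar evaporation rates across the experimental range. A greater Δψ with mesh shows a barrier. Readings give out near −80 to −150 kPa, so drier values are extrapolations.
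3. Let the upper soil represent the container. At each treatment's container moisture, convert the lower reading through the retention curve to predict basket water content with and without mesh. Controls should match the mesh prediction. Inoculated baskets matching the other prediction would neither prove restored flow nor exclude further benefit, since larger seedlings draw more water and the cores are a different apparatus.
4. Mesh might also conceal gains from altered soil structure. Remove it from intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation over 12–15 days. Compare at equal water content and at equal potential, remembering that hyphal decay could mask an effect.

If R_mesh is negligible, use the ordinary comparison within the measured range. Otherwise, give the nursery depletion against both baselines, without calling the whole treatment difference an advantage in undivided soil.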